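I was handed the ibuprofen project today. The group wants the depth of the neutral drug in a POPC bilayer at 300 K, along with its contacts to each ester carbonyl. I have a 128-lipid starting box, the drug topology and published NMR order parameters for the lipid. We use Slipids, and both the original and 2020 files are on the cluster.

The update's better headgroups tempt me, but it worsens sn-1 order and erases the ester stagger without changing area. Those esters are my ruler, so I'll start from the original and test both drug-free.

I'll compare each chain with NMR using S = ⟨3cos²θ − 1⟩/2, taking θ between each C–H bond and the normal. Partner hydrogens at sn-1 C2 and C3 should agree within 0.02. The sn-1 ester should sit nearer the center than sn-2, beyond block-averaged error.

I don't know how much ibuprofen will respond, so I'll count its contacts under both.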